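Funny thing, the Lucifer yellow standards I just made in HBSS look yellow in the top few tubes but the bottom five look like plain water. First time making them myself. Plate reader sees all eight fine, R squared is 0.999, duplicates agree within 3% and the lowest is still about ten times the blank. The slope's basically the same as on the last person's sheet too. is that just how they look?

Yes, that's just how they look. Dilute Lucifer yellow absorbs too little light for you to see any colour, but the reader detects its fluorescence at far lower concentrations. With that linearity, tight duplicates and a slope matching the previous person's, your standards are good to use.

A few habits will help when you run samples:

- Keep the tubes in foil, and freeze the stock in small aliquots so you can make fresh dilutions.
- Put standards and an HBSS blank on each plate, with the same volume and gain as your samples.
- Dilute and reread anything above your top standard.

Your samples may well look like water too, especially from the receiving side of an intact barrier.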